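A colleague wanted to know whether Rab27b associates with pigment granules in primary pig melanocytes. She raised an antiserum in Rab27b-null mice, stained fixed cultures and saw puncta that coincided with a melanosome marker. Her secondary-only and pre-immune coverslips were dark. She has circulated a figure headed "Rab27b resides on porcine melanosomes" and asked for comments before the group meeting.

The heading is premature, because nothing yet shows that these cells make Rab27b. Its paralog Rab27a is a well-established melanosome protein and would give the same puncta. A Rab27b-null mouse can make antibodies that bind Rab27a despite expressing it, and neither dark coverslip tests for them.

Her priority is to measure both proteins in these pig cultures. She should blot the lysate beside a Rab27b-rich tissue, with purified standards bracketing the signals. To establish which band is which, she needs tissue that normally expresses both, taken from wild-type mice and each knockout.

Next she should stain control melanocytes in parallel with cells verifiably depleted of each protein. Puncta that survive loss of Rab27b and disappear with Rab27a belong to Rab27a. Adsorption against purified Rab27a may rescue the serum, provided she validates it again. If Rab27b cannot be detected, she needs different cells.

Meanwhile, the heading should read "The antiserum labels melanosomes." The scarcer Rab27b is, the less cross-reaction it takes to explain the entire figure.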